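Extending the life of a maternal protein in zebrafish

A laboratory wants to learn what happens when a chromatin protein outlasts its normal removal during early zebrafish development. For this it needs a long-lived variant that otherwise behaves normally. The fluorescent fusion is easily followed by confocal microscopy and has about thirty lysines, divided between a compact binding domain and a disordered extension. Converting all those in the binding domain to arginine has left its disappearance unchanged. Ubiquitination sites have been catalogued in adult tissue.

It is tempting to turn to the extension, but the binding domain may still hold the answer. A substitution that would preserve the protein can be overridden by others in the same construct. Impaired folding, altered neighboring modifications and an alternative degradation pathway are all possible causes. None is established, and the evidence for the effect is narrow. Raising more fish with that construct cannot settle the matter, whereas making fewer substitutions can test it.

1. Put the lysines ubiquitinated in adult tissue first. Where such information is lacking, conservation and exposure offer weaker guidance.
2. Convert the top few to arginine one at a time, and also together in a small set. The set may cross domain boundaries, but should disturb the fold minimally.
3. Above all, include candidates from the apparently negative binding domain alongside those from the extension. Avoid relying on a lysine-free version or its add-backs, which can mislead in the same way.
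4. Quantify fluorescence against wild type before removal begins, and in any cells that normally keep the protein. Disappearance means little for a variant that was faint from the outset. A normal level is reassuring but does not exclude an overridden effect.
5. In each independent line, determine the fraction of cells with signal at a matched stage. Be skeptical of traces found in only a few lines. Use inducible expression in reproductive tissue, where a stabilized protein could compromise transmission.
6. Divide a persistent set into two constructs, one with the suspected site and one with everything else. If only the first persists, the effect is localized. If all singles fail, look for redundancy with small combinations.
7. Verify localization and measure recovery after photobleaching to exclude tighter chromatin binding. Imaging identifies a residue needed for removal, but showing that it receives ubiquitin in embryos takes direct biochemistry.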